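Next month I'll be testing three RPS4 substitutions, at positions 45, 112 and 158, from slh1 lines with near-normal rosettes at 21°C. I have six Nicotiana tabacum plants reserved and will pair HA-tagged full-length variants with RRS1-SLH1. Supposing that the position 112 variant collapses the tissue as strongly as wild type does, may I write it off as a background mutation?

Not on that evidence. Full-length A38V and L101F also collapse tissue with RRS1, even though they come from suppressed lines and abolish the TIR domain's ability to kill unaided.

Clone your three changes into RPS4(1–250)-GFP now. Reserve leaf space for these and the wild-type fragment, adding neither RRS1 nor effector, and run your planned pairs as well. Verify protein in both sets on the second day, and read death on the third. If the 112 fragment is present at normal levels but leaves tissue alive, report lost autoactivity of the isolated domain and move that line into genetic testing.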